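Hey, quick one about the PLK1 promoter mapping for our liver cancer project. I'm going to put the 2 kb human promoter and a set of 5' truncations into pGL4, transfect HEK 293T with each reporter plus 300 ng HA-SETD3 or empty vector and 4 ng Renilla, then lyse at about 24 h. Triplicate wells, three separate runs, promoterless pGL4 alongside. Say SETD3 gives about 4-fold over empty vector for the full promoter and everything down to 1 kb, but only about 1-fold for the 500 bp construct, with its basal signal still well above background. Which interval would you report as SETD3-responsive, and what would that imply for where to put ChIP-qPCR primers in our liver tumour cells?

With a 5' deletion series, the informative step is the one where the response disappears. Removing everything from 2 kb down to 1 kb leaves the 4-fold induction intact, so that distal stretch is dispensable in this assay. Removing the next 500 bp abolishes it. Because the shortest construct still has basal activity well above promoterless pGL4, you have lost the SETD3 response while keeping a working promoter.

I did consider whether 293T cells could point you to a different region from the one liver cells use. That would require SETD3 to act through different DNA-binding partners in the two cell types. PLK1 is a general proliferation gene, controlled largely by cell-cycle regulators shared among dividing cells, so there is no particular reason to expect that. You are also using the reporter to choose where to look, and the ChIP itself will be done in the liver tumour cells. I wouldn't repeat the mapping before going ahead.

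The deletions show which sequence is needed for the response, and ChIP will ask whether SETD3 occupies it at the endogenous gene. With chromatin sheared to roughly 200 to 500 bp, neighbouring amplicons will share some signal, so any enrichment should look like a broad peak. A comparison site needs to be at least a kilobase or so away.

I'd report approximately −1,000 to −500 bp as the SETD3-responsive interval, assuming your constructs are numbered from the transcription start site. Put two or three amplicons of about 80 to 150 bp across it, centred near −900, −750 and −600. Add one near −2 kb and one in a gene-poor region as expected low-signal sites, and express the results as percent input alongside IgG.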